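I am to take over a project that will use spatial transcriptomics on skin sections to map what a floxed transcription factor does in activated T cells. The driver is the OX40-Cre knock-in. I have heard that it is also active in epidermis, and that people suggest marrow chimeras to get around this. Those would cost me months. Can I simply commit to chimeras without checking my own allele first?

No, I should measure first. The driver recombines a Rosa26 reporter in healthy epidermis and hair follicles, but my allele may behave differently. If keratinocytes lose it, my maps could show their defect as a T cell effect. I will quantify deleted and intact alleles by PCR in sorted keratinocytes, T cells and B cells from healthy mutants and Cre-negative littermates, with B cells helping to flag germline deletion. If non-T cells in skin are spared, I will keep intact mice. If keratinocytes are recombined, I will try mutant marrow in irradiated Cre-negative hosts.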